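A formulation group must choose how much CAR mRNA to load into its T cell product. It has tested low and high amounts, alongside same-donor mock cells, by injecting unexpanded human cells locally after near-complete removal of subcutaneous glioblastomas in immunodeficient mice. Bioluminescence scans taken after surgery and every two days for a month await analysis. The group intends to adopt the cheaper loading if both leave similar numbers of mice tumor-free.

The choice depends on which measurement retains information about loading. Suppose light output B tracks viable tumor, which grows at rate g and is killed at rates k(t) through the CAR and m(t) independently of it. Then d(ln B)/dt = g − k(t) − m(t).

With transient mRNA, k fades after about a week, around when m becomes substantial. For unexpanded cells delivered onto a small remnant, m alone can eliminate roughly 80–100% of tumors. Both loadings could therefore finish with similar remission even if one did nothing.

Integrating over the early period preserves the distinction. For each mouse, calculate Y = ln B(t) − ln B(0) on days 2, 4, 6 and 8. If g and m are shared across arms, mean mock Y minus mean treated Y estimates accumulated CAR killing. Make this the primary measure, and accept the cheaper loading only if its confidence interval excludes a prespecified unacceptable loss.

This window has limited support, from two-dose expanded products. Confirm it in a donor pilot before unblinding, and consider five-day expansion to reduce background clearance in future work.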